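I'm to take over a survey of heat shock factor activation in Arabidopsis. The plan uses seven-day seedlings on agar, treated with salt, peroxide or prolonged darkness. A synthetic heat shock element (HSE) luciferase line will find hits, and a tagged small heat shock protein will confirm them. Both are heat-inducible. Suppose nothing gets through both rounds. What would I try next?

I'd have two filters in series, each tested only with a stimulus that I'm not surveying. If other signals steer a regulator toward other promoters, each filter could remove different true positives. Luciferase might reject darkness, the tagged protein might reject peroxide, and I'd wrongly write off both.

Heat-responsive yeast reporters can split like that, probably through separate activation pathways: HSE-lacZ sees peroxide but little starvation, and tagged Hsp26 and Btn2 the converse. Labs disagree even there, and plants have many heat shock factors, so I need to check.

My next move would be to give both lines every treatment, including first-round failures, over a grid of doses and times with matched mocks. I'd assign each stress whichever line responds reproducibly, accept one line as enough for a candidate, and mutate that promoter's HSEs to test dependence. Anything flat throughout goes down as "not detected."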